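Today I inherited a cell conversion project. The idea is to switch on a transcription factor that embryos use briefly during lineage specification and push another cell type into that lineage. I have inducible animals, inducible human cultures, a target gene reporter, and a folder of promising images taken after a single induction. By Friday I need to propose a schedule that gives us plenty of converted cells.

I am tempted to add inductions, but repeating a normally brief signal can abolish the response, including its own target's reporter. One Etv2 heat shock lights up kdrl:GFP in zebrafish fast muscle, while four at 12-hour intervals leave essentially nothing. That evidence is narrow, so I will compare one, two and four pulses myself, matching starting and scoring ages and treating siblings without the inducible transgene identically. One pulse is my default. Human cultures can convert under continuous ETV2, so ours will also get several uninterrupted days, with and without withdrawal.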